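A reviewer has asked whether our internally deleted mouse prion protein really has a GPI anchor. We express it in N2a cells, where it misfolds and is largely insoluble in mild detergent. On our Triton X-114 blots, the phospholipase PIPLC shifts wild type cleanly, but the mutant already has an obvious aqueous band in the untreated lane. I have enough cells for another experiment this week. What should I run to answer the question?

Repeat the assay on lysate denatured in 3 M guanidine hydrochloride for 45 minutes before any partitioning. Aggregated prion protein can stay aqueous with its anchor intact, presumably tucked inside.

Dilute to roughly 0.5 M with Triton X-114 buffer, but withhold PIPLC, which can still fail there. Separate at 37°C, keep only the detergent phase (about 50 µL), and add 550 µL of cold 0.1% Triton X-114 in PBS. Now incubate with and without PIPLC and separate again. Enzyme-dependent disappearance from detergent answers the reviewer qualitatively. Process wild type identically to check these lightly tested conditions.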